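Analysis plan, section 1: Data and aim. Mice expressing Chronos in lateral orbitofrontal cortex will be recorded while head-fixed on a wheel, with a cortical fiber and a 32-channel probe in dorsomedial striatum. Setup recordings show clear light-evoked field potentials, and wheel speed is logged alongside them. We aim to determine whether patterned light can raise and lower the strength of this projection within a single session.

Section 2: Rationale and procedure. Evoked responses in awake animals follow slice plasticity rules in some preparations and barely move in others. Labeling groups "potentiated" or "depressed" by protocol could therefore mislabel unchanged animals. In this projection, we expect near-control responses after theta-burst or 5 Hz, and strong depression after sustained 60 Hz. Support is limited and findings vary between laboratories, so each expectation will be tested.

Mice will be assigned to four arms:

- The theta-burst arm will receive four pulses at 50 Hz per burst, with ten bursts at 10 Hz, repeated ten times.
- The low-frequency arm will receive 5 Hz for 15 minutes.
- The positive control arm for depression will receive 60 Hz for five minutes.
- The drift control arm will receive only test pulses, with recording windows matched to each induction schedule.

Test pulses will last 15 ms and arrive at 0.2 Hz for 30 minutes on either side of induction. Power will be fixed beforehand at a reliable level, approximately 8–30 mW.

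Amplitude will be measured peak to peak over the 100 ms following each pulse. A channel will qualify if its baseline responses significantly exceed the same measure over the preceding 100 ms. One-minute bins will be normalized as 100 × amplitude / mean baseline amplitude.

The primary outcome is each arm's change minus the drift controls' change, with a 95% confidence interval. Correlated channels will first be averaged to give one value per mouse.

Before interpreting any null, we will verify evoked spiking and confirm that the positive control changed the response. We will also examine wheel speed, since 60 Hz can accelerate movement during delivery and slow it afterward.

Conclusions will cover only the recorded period. We will not attribute differences to frequency alone, because pulse counts differ, or to synapses alone, because cortical excitability may change.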